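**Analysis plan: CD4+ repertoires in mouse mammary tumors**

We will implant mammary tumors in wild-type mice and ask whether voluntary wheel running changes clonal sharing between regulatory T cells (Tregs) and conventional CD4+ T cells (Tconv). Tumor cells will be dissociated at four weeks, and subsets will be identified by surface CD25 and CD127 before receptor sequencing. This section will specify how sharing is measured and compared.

A common approach calls every CD127+ cell conventional, which places CD25+CD127+ cells in Tconv without checking their identity. In human breast tumors, these cells can resemble activated Tregs and share their clones, so pooling can raise measured overlap. We will check for this risk in our mice without assuming that it carries over.

We will collect CD25−, CD25+CD127− and CD25+CD127+ cells separately. If cells are scarce, we will index-sort all CD4+ cells to link surface phenotype, transcriptome and receptor.

Within each tumor, we will compare FOXP3, CCR8 and CTLA4 staining across the three gates. Double-positive cells that match Tregs will be described as Treg-like, with no claim about lineage or suppression. Two peaks will suggest a mixture.

For each mouse, overlap will be the number of clones in both Tregs and Tconv divided by the number in either. We will calculate it with double-positive cells separate and then pooled into Tconv. A clear change in either direction will be reported as gate dependence. Running and sedentary mice will be compared under both definitions.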